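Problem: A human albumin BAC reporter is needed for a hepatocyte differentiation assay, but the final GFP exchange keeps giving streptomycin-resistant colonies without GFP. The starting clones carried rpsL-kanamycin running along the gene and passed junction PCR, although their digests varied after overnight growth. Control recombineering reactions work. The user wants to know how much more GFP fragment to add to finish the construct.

Remedy: Rebuild the intermediate with the cassette facing against the gene. Changing digests suggest instability, and losing rpsL gives streptomycin resistance without GFP, so extra fragment is unlikely to help. Even a temporary cassette with its own promoter can be unstable in one orientation. Reversal solves this at human transthyretin, though that single precedent guarantees nothing for albumin. Exchange the primers' cassette-binding segments, verify new clones, and retransform them. Resume only when the digest and streptomycin sensitivity survive regrowth, keeping GFP in the gene's direction.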